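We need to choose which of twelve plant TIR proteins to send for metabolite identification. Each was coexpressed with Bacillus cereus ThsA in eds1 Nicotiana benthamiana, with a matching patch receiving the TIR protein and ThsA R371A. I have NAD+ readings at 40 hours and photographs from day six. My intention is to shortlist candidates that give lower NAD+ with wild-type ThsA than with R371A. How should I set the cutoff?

Every score is anchored to R371A, yet you have no patch containing that mutant alone. The substitution lies in the SLOG domain, which seems to hold the NADase off as well as detect signal. In these leaves it can deplete NAD+ and kill without a producer, so your rule could discard real hits at any cutoff.

Before shortlisting, compare R371A alone with wild type alone, alongside catalytically dead N112A, empty vector and constitutively active SARM1. If R371A leaves less NAD+ than wild type at similar protein abundance, abandon it as the reference. Adding N112A to R371A should abolish both depletion and death.

Then rebuild the ranking. Dilute each TIR strain until it causes neither NAD+ loss nor death alone, going below OD600 0.01 if necessary. Pair wild-type ThsA at 0.4 with each candidate or its catalytic-glutamate mutant, topping up to 0.8 with empty vector. Send forward candidates that reproducibly lower 40-hour NAD+ relative to their own dead versions. Do not require lesions, because partial depletion can leave tissue alive.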